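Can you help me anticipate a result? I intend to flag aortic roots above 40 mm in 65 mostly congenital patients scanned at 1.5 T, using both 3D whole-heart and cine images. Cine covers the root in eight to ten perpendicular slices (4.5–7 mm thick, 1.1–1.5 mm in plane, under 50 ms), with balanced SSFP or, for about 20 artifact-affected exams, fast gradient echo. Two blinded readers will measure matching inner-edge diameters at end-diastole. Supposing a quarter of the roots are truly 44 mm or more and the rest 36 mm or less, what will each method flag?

Inner-edge measurement depends on locating the boundary between bright blood and darker wall. Balanced SSFP gets that contrast from the high T2/T1 ratio of blood, whereas fast gradient echo relies on inflow, so slow blood in the sinuses can look dimmer and the lumen slightly smaller. That could shift readings in your 20 or so gradient echo exams, but at 1.1 to 1.5 mm pixels the likely change in diameter is roughly 1 to 2 mm. To be misclassified, a 44 mm root would have to read at least 4 mm too small, or a 36 mm root more than 4 mm too large. Even with ordinary reader variation added, that should be rare, and you have no roots in the borderline range where a small shift would decide the call.

Both methods should therefore flag the same 16 or so dilated roots and leave the other 49 or so unflagged. Expect complete or nearly complete agreement between methods and between readers, including in the gradient echo exams.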